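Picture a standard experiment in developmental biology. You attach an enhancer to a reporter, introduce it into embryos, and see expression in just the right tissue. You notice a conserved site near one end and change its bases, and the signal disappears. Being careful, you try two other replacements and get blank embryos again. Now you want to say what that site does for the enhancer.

Most of us would say that it supplies necessary activation. But a bent part can jam a machine that would run with the whole attachment removed. Enhancers may do something similar, with one damaged protein complex disabling the rest. Your three replacements could be three ways of bending the same part.

So remove the attachment. Cut from the end past the site, ideally at two positions, and compare with the full enhancer. If expression falls again, activation is supported, allowing for the neighbors you removed. If expression survives, the remainder works without that input.

Then ask why. Turn around some 50–80 bases containing the site, once with the mutation and once without, and repeat with other breakpoints. If both versions express, jamming gains support. That mechanism is an inference, and we don't know how common it is.

There is another possibility: your cut removed an accelerator and a brake together. Before ruling out an activator, especially when inversion rescues nothing, mutate nearby sites alone and alongside your original change. Expression that rises or returns suggests a repressor.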